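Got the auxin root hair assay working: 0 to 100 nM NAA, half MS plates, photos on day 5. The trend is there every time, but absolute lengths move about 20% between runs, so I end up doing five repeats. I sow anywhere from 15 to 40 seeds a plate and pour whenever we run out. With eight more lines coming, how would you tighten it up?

I'd fix sowing density and plate age first, since both vary now and both can shift hair length. Sow 12 to 15 seeds per plate in one evenly spaced row, at the same height. Pour a measured volume, say 40 mL per 12 cm square plate, the day before sowing. Add NAA from frozen aliquots of one stock once the medium is around 55 °C, with equal solvent at every dose, and keep drying time and sealing tape constant.

Set aside enough of one lot of agar and MS for the whole series. Stratify for three days, shuffle plate positions, and photograph at the same hour. Measure a fixed zone of mature hairs, about 15 hairs on each of ten roots, and average by root.

Some drift will remain, so include wild type in every run, ideally on each plate. Analyse log lengths with run as a block, which absorbs a proportional shift like yours, and test the genotype by dose interaction. Show untreated lengths alongside fold responses, because normalising can hide a baseline defect.

Three independent runs should then be enough for clear differences. If eight lines are too many at once, screen them together at 0, an intermediate dose and 100 nM, and save full curves for the interesting ones. If you expect a line to pump extra protons, test it at pH 5.7 with both the standard 0.5 g/L MES and 10 mM (1.95 g/L anhydrous). Such roots can acidify weakly buffered medium enough to shorten their own hairs, even reversing their ranking against wild type.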